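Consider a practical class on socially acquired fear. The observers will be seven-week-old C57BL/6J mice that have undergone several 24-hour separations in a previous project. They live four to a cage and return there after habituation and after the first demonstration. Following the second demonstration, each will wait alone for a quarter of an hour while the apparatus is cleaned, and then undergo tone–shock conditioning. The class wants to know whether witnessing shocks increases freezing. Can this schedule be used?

The schedule is suitable. Housing becomes a problem when young C57BL/6J observers with a history of day-long isolations live alone for about two days, from the day before habituation until testing. They then freeze less than group-housed observers, chiefly during their own tone–shock trials. Here the mice live together throughout and wait alone for only about 15 minutes. Group-housed observers still show enhanced freezing after such a wait, so it does not matter whether longer isolation acts on the benefit of observation or on freezing in general.

The experiment proceeds in the ordinary way.

1. Assign cages at random to witness either tone–shock pairings or tones alone. The second group shows how much freezing develops without witnessed distress.
2. Habituate all observers to the apparatus and give both groups the same single priming shock, so that their own shock experience is matched.
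3. Run the two daily demonstration sessions, with observers able to hear and smell the demonstrators. Return observers to their cagemates between sessions.
4. After the second session, place each observer in its holding cage for about 15 minutes. Keep this interval the same in both groups, and clean the apparatus meanwhile.
5. Present the tone and score freezing before any conditioning shock is delivered. These initial responses are the cleaner measure of socially acquired fear.
6. Continue with tone–shock pairings, using a shock that keeps freezing below ceiling. Score these trials separately, with the scorer unaware of group.
7. Calculate percent freezing as 100 times the seconds spent frozen divided by the seconds scored. Compare the groups in each phase, allowing for shared cages in the analysis.

Greater freezing in the mice that witnessed shocks can be read as an effect of that experience. The class should keep the short wait and run the schedule as planned.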